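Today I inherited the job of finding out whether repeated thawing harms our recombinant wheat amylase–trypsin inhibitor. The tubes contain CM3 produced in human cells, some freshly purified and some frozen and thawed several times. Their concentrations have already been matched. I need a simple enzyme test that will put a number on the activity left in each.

Most people would reach for amylase or trypsin, and I nearly did. Yet recombinant CM3 can be inactive against both before it ever sees a freezer, which would hide any thawing damage. I will start with α-glucosidase, which human-cell CM3 appears to inhibit. That is not firmly established, so I need to see a dose response with my fresh tube and no effect from a mock preparation. Then I will titrate each sample against the enzyme, find its half-inhibitory concentration, and take 100 × IC50(fresh) / IC50(thawed) as the percentage surviving.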